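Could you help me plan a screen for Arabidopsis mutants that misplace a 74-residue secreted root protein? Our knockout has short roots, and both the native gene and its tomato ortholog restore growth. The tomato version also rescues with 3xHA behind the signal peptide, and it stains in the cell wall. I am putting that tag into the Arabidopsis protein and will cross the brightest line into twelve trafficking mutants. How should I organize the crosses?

Hold the crosses until your reporter rescues the knockout, or all twelve could end up tracking an inactive protein. The orthologs share a function, but their termini may pack or be processed differently. A tag that spares the tomato protein can abolish Arabidopsis activity while still giving bright wall staining.

1. Maintain the tagged tomato line. Build your planned fusion alongside a single-HA version and one tagged elsewhere.
2. Measure root length in several lines per construct against wild type, knockout and untagged complement.
3. Blot for secretion and size. Abandon a construct if several lines secrete it intact yet keep short roots.
4. Choose the crossing parent by rescue. If no native fusion qualifies, use the tomato line and describe the screen as following a surrogate.
5. Confirm the starting location, and each apparent shift, by fractionating roots and blotting for untagged Arabidopsis protein. Include compartment markers and a cytosolic marker for leakage.

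Budget for the possibility that every native fusion fails. Sequence similarity offers no established guarantee.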